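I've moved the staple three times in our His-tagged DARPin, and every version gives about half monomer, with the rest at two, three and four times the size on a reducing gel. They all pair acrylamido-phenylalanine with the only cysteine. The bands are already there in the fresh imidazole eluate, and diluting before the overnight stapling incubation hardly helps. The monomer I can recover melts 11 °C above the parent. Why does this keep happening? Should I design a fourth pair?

I wouldn't design a fourth pair yet. The 11 °C gain suggests the staple fits, while the ladder says acrylamides are also reacting with neighbouring molecules. Three similar results point to something the preps share before you dilute.

1. My first suspect is the His tag and nickel step, which can give oligomers even at good sites. The resin may crowd unclosed protein, or tag histidines may attack the acrylamide. Your DARPin may differ, so compare your best pair with and without the tag. Remove it from the gene, since cleavage may come too late. Purify by ion exchange (probably anion, but check the pI), watching for truncated products, then staple overnight at pH 8.5. Leave out DTT, mercaptoethanol and TCEP, which can react with the acrylamide.

2. It may instead happen inside the cells, since DARPins express so strongly. If the untagged version also ladders, reduce induction and harvest earlier, or try 18 to 20 °C.

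While you clone, take fresh whole cells, cleared lysate and eluate, and immediately block free cysteines with 20 mM N-ethylmaleimide in SDS near pH 7. After 15 minutes, add reducing agent, boil and run an anti-His blot. The first sample with a ladder shows where the trouble starts. If that's the eluate and you need the tag, dilute the cleared lysate five- to tenfold and staple overnight before capture, at about pH 8 with protease inhibitors. Then batch-bind briefly to several times more resin.

Existing oligomers can't be rescued, but if nothing helps, growing twice as much and isolating monomer by gel filtration is reasonable. Check that it has no free thiol with Ellman's reagent under denaturing conditions, because this staple closes without changing the mass.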